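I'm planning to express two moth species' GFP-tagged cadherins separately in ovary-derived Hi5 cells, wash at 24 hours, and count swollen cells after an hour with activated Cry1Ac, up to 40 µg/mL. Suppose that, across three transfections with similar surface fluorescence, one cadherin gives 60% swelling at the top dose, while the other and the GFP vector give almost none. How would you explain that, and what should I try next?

The obvious reading is that one cadherin works as a Cry1Ac receptor in these cells and the other works poorly or not at all over this dose range. Similar surface fluorescence makes a difference in expression or delivery unlikely, which points to the proteins themselves. The inactive one may bind toxin weakly, or bind it without promoting the oligomerisation and membrane insertion that lead to swelling.

Hi5 cells come from a moth, so could their own cadherin or ABCC2 be producing the response? If host receptors were sufficient, the GFP-vector cells would swell too, and they barely respond even at 40 µg/mL. The cells carrying the second cadherin also show that simply loading the membrane with a similar protein doesn't sensitise them. All three groups share the same host background, so it can't account for 60% swelling in only one. A host protein might assist the active cadherin, but the difference would still depend on which cadherin you introduced.

Next, I would find the part of the protein responsible. Align the two sequences, concentrating on the membrane-proximal cadherin repeats and the adjoining extracellular region, where Cry1A toxins typically bind. Swap that region in both directions, confirm comparable surface fluorescence and repeat the dose series. If activity moves with the segment, narrow it down with smaller swaps and individual substitutions. Alongside this, measure binding of labelled Cry1Ac to cells expressing each parent cadherin. Little binding to the inactive one would indicate a difference in recognition, whereas similar binding would place the difference at a later step.

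The straightforward interpretation holds: the first species' cadherin confers Cry1Ac sensitivity on Hi5 cells, and the second confers little or none at up to 40 µg/mL in one hour.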